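Whatever your control does by itself gets deducted from your treatment's credit. Consider biochemists measuring which RNAs carry the exon junction complex, a set of proteins deposited during splicing. They may define background using messages without introns. Yet some subunits bind those messages weakly, so true enrichment comes out too small.

Or consider cell biologists comparing a disease protein with its normal version. In cells that handle proteins badly, both can kill, probably through the strain of overexpression. The ratio approaches one even as the cells die. In both fields, an active reference has been mistaken for a blank.

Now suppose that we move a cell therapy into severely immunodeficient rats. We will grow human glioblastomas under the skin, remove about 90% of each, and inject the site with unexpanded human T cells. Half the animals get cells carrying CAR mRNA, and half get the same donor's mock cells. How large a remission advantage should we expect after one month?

Our blank is a dose of living immune cells, and their successes will be deducted too. They correspond to the intronless message and the normal protein, with tumor clearance replacing binding or toxicity. We should suspect a small or absent advantage, even from an effective CAR.

In mice treated this way, unexpanded mock cells can clear roughly 80–100% of tumors, perhaps through alloreactivity. Rats may differ, so pilot saline, mock and CAR groups, tracking CAR expression and the onset of regression. No change of denominator will separate two fully cured groups, so plan on early tumor burden as the primary endpoint. Start with days 2–8, the window for two doses of expanded cells in mice, imaging after surgery and every second day. Consider a five-day expansion, and fix the final window from the pilot.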